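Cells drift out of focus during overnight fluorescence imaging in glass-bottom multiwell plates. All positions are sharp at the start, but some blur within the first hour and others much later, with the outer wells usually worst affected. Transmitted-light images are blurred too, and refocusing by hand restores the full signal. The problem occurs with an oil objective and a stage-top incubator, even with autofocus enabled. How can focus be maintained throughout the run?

Your best bet is thermal drift, which fits the early failures and the outer wells being worst. Warm the incubator and objective for at least two hours, then let the mounted, oiled plate settle for 45 to 60 minutes before saving positions. An oil objective draws heat from each well it visits, so use an objective heater or a full enclosure. Shield the microscope from air vents, and check whether the room temperature drops overnight.

Next most likely, especially for late failures, is the oil film thinning or collecting bubbles as the stage travels. This blurs images and can defeat hardware autofocus. Use oil specified for 37°C, spread a thin film under all the imaged wells, slow the stage, and visit a compact block of central wells in a serpentine order.

Autofocus may also be losing its lock because the plate is tilted or bowed, putting the outer wells near the limit of its search range. Clamp the plate flat, check that the objective clears the skirt and holder, and save a separate height and offset for each position. Have it refocus at every visit, starting from that position's last successful height. For software autofocus, use transmitted light and start with a search of about 10 µm either side.

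To tell these apart, run for two hours with central and outer wells, logging focus height and lock status. Gradual drift that settles or follows room temperature is thermal. Sudden failures after long moves, cured by fresh oil, implicate the oil film. Repeated failures at the same wells suggest plate geometry. If autofocus reports a good lock on blurred cells, reset the offset once everything is warm.

For the next overnight run, add five planes about 1.5 µm apart as insurance, if the cells tolerate the light. If focus still fails, switch to a 20x/0.8 or 40x/0.95 air objective, which collects less light but is much more dependable across a plate.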